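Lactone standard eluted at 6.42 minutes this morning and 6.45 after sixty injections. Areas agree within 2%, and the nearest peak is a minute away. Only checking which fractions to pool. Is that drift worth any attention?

No, go ahead and pool. A shift of 0.03 minutes is about two seconds, or 0.5%, which is ordinary over sixty injections. Your areas agree, and the nearest peak is far too distant to be confused with the lactone.

Use the later standard as your reference for the later injections, and combine the fractions with a clean peak at about 6.4 to 6.5 minutes. If a fraction at either edge also contains the neighbouring peak, keep it separate.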